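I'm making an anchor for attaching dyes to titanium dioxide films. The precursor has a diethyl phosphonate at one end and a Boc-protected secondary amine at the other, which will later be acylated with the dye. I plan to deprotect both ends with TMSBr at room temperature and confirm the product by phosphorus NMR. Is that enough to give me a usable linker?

It may not be. The liberated ethyl bromide can turn your amine into a tertiary N-ethyl amine that cannot form the dye amide, even with no base present. Include both 3-mercaptopropyl silica (3–4 equivalents of thiol) and triethylamine (3–4 equivalents) from the start to intercept it, then filter, hydrolyze in aqueous methanol and desalt. Triethylamine alone could make matters worse. Phosphorus NMR can miss the impurity, so check the desalted linker for an extra 28 mass units and N-ethyl protons. The precedent covers only piperidines, so start small.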